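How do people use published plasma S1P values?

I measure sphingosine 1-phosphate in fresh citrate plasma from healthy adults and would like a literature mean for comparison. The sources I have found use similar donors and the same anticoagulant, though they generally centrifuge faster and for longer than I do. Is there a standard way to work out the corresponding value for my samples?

Most people rank protocols by force and assume that the gentler one reads higher because it leaves more platelets. That works for platelet-rich plasma, such as you get from 300 g for 15 minutes, but it can give the wrong sign once platelets are cleared. A 10-minute run at 1000–2000 g may already clear them. Going to at least 2000 g for 20 minutes can then increase S1P slightly, with compressed red cells as the suspected source.

Reports conflict, and faster spins sometimes lower S1P, so establish what happens at your own bench.

First, fix one setting in that moderate range, process blood immediately, and count the remaining platelets. This is the decisive check, as some labs retain large numbers for no identified reason. If yours does, transfer the plasma and spin it at 15,000 g for 10 minutes before it is frozen.

Second, get counts for the source's preparation too. If both are platelet-poor and theirs had a long, hard spin, expect yours to be somewhat lower. Only in that case is 0.9 a reasonable placeholder multiplier, and it remains a guess.

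Third, put portions of each donor's fresh blood through both procedures. For each donor, take d = ln(yours/theirs). Multiply the published mean by exp(mean(d)). For n donors, the factor's confidence interval is exp(mean(d) ± t × SD(d)/√n), using n − 1 degrees of freedom.

Fourth, match how the nominal 10% dilution by citrate was corrected, and exclude serum references, which run roughly twice as high.

Finally, if you can assay apolipoprotein M, look for a Spearman correlation with S1P of roughly 0.6 in your healthy donors. Elevated S1P that tracks it poorly suggests clotting or platelet carryover. The small increase from hard spinning leaves this correlation nearly intact, so only paired concentrations will expose it.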